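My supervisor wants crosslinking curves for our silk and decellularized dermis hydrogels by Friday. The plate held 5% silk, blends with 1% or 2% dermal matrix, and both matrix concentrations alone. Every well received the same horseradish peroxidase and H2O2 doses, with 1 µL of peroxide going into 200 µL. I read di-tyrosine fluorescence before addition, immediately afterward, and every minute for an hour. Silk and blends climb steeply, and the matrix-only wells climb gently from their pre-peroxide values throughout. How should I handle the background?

Most people would subtract each well's pre-peroxide reading, and that is right for your plate. It becomes misleading when enzyme and peroxide drive the matrix background down, which shows as a dip of around ten minutes in matrix-only wells. Yours received both reagents, were read often enough to reveal a dip, and rose from the start.

1. Take the pre-peroxide reading as F(0), since a dilution of about half a percent is negligible.
2. Compute F(t) − F(0) for every well, including those with matrix alone.
3. Average any replicates and plot each formulation with its spread.
4. Show each blend beside the sum of the silk curve and the matching matrix curve. The components can interact, so describe any gap as a difference in fluorescence without assigning a mechanism.
5. Verify that the blends set, using inversion or rheometry, before describing them as gels.

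You can make Friday's figure from these data. Keep the matrix-only wells when you change tissue batch or peroxide dose, so that you can see whether the background still behaves this way.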